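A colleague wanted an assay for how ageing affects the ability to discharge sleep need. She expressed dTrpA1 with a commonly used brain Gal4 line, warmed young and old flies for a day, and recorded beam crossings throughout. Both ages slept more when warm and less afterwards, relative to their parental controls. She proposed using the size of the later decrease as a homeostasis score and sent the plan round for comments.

The score might track ageing of the ventral nerve cord. If the driver labels cord neurons, they could cause the decrease while brain neurons induce sleep, and parental controls would not reveal it. She should repeat both ages with and without tsh-Gal80, imaging to confirm cord repression and a spared target. She should then test whether Gal80 alters the control-corrected change from baseline, separately during and after warming. If comparable induction remains without the decrease, the score should not be called homeostasis. This separation is only thinly documented, so her line needs testing.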